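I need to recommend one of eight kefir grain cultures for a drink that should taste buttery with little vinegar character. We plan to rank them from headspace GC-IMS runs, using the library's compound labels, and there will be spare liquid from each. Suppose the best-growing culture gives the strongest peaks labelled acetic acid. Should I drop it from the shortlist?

Dropping it on those labels could cost us the buttery culture we want. On one setup with a 5%-phenyl column, diacetyl coincides with one acetic acid peak and ethyl acetate closely matches two more. The acid itself can be invisible there in kefir containing several hundred mg/L. Other labs separate the compounds or detect the acid with that column type, so I have to find out how ours behaves.

First, I'll have acetic acid assayed in all eight liquids. That gives me the acid ranking directly, although it doesn't identify any headspace peak.

Second, I'll run acetic acid, ethyl acetate and diacetyl in separate vials and compare both retention and drift times. This matters most for the buttery ranking, since an acid standard alone would never reveal diacetyl under the wrong name.

Third, I'll compare the suspect culture with similar kefirs containing at least as much assayed acid, finding extra ones if necessary. If they lack its peaks, I'll provisionally reassign those that match my own aroma standards, and no others.

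Fourth, I'll split one kefir, add enough acetic acid to one portion to double its level as a starting point, and match the pH of the two, since pH affects how much acid enters the headspace. Peaks that fail to increase aren't measuring acid. An increase still leaves room for overlap, so I'll read it alongside the standards.

Fifth, if diacetyl sits on the acid and our hardware allows, I'll take the drift tube to about 120 °C. Heating moves diacetyl to shorter drift times, away from the acid. That exact setting may not carry over to our instrument, so all three standards get rerun. If either aroma compound still overlaps, or heating is unavailable, a polar column is my first thing to try.

I'll keep the culture on the shortlist for now and choose using assayed acid and a resolved diacetyl peak.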